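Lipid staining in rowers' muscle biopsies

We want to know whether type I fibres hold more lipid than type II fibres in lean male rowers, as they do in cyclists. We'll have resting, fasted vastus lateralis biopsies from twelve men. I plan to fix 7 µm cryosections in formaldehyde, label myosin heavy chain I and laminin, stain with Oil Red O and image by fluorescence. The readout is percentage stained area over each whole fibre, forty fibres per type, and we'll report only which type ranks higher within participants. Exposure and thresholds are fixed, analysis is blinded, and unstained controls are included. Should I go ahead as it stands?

Since you only want a ranking within each man, the things that matter are those that treat his two fibre types differently. Diet, recent training and staining batch can move overall lipid considerably, but both types share the same biopsy and section. Some lipid will also be lost during processing, yet formaldehyde fixation followed by Oil Red O is unlikely to strip one type selectively enough to reverse the order.

Fibre size is one real difference, and rowers can have large fibres of both types. Percentage area already accounts for that. Using the whole fibre also captures droplets just beneath the membrane, while laminin gives you a boundary that excludes fat between fibres. Droplets overlapping through a 7 µm section will inflate absolute area and may compress the contrast, but a fibre with substantially more lipid should still score higher.

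Your type I fibres also carry a myosin label that the others lack, so fluorescence leaking into the lipid channel would favour the expected answer. With the ordinary arrangement of a blue or green myosin label and Oil Red O read through red filters, that leakage should be slight. It would also form a diffuse haze, whereas your threshold is picking out bright droplets. Extra mitochondrial autofluorescence in type I fibres is similarly weak in the red, and your unstained controls will show its level.

Calling every myosin I negative fibre type II pools IIa with IIx, and some hybrids will land in your type I group. Trained rowers have fairly oxidative IIa fibres, so this could narrow the gap. Still, it fits the broad comparison you are asking about, and the difference in endurance-trained muscle is usually large enough for forty fibres per type in twelve men to resolve.

Yes, go ahead as it stands. I am fairly confident that the method will give you the correct ranking, and I would expect type I to come out higher in most of your rowers.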